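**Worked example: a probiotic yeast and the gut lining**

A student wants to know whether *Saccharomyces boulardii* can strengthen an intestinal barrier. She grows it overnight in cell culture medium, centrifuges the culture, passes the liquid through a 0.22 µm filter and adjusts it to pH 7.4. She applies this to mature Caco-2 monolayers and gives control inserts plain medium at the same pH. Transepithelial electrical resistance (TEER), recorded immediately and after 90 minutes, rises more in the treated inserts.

A hasty report might dismiss this rise as a yeast artifact and so discard a usable result. That suspicion belongs to experiments in which live yeast lie on the monolayer. There, TEER tends to climb for about six hours with harmless and pathogenic species alike, possibly because the accumulating cells add resistance. The climb can conceal opening junctions, so tracer flux must serve as the main readout.

This student's preparation went through a 0.22 µm filter, which retains yeast. No cells can settle or multiply on her monolayers, and she can analyze TEER in the ordinary way.

Subtract the blank insert's resistance from each reading and multiply by membrane area. Divide each insert's 90-minute value by its value immediately after addition, then compare these ratios between treated and control inserts across independent experiments. Readings should be taken at a consistent temperature, and the pH is already matched.

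A reproducibly larger ratio supports the conclusion that the conditioned medium tightens the barrier to ions. What the living yeast would do on contact remains a separate question.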